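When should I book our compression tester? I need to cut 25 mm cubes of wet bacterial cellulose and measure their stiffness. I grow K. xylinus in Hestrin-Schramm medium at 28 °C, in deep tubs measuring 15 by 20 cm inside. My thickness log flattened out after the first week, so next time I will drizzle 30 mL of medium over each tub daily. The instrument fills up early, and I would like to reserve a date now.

Book about six weeks after inoculation, but change your tubs first, or your cubes may fall apart. Your feed is right: 0.1 × 300 cm² gives 30 mL, a depth of 1 mm. Even that can submerge a floating pellicle as it gets heavier, and each replacement grows as a separate sheet. You would be measuring the stiffness of a loose pile.

Secure a level, rigid panel of woven stainless steel mesh in each tub, and bring the inoculated medium just up to it. Buy roughly 1 mm aperture so the first pellicle grows into the weave. It will not attach to 0.2 mm mesh, and 2 mm mesh keeps more of your material when you peel. That guidance is only qualitative, so check the grip early.

Begin feeding once the pellicle forms, and leave the panel fixed. At a little under 1 mm daily, six weeks should leave some thickness for trimming. If liquid gaps appear, check attachment before cutting back the feed. Before testing, slice a washed piece vertically and make sure nothing slides.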